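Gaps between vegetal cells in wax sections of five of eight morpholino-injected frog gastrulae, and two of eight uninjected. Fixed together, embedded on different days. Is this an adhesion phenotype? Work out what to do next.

It could be, but these sections don't show it. Five of eight against two of eight is well within chance (Fisher's exact p is about 0.3). Processing is the likelier cause, since yolky tissue readily shrinks and cracks, the controls have gaps too, and embedding day may be confounded with treatment.

First, score the existing slides blind and sort them by embedding day. Cracks through cells, scattered yolk or gaps aligned with knife marks suggest artefact. Rounded, intact cells separated in the same place across serial sections are more interesting, although shrinkage can mimic this.

The quickest independent check is to halve spare fixed embryos in buffer, or open live ones. If morphant vegetal cells are loose and control cells are packed, wax isn't responsible.

Then repeat with about 15 per group from each of three clutches, including a control morpholino. Process everything together, ideally with groups side by side in mapped blocks. If the yolk has been crumbling after brief clearing, first try overnight xylene (12 to 16 hours) on spares, as it can help yolky gastrulae cut intact. Match stages by the blastopore, since morphants often lag, and check for dying cells, which also detach.

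If the difference holds, dissociate vegetal explants in calcium- and magnesium-free medium, restore calcium and compare reaggregation over a few hours. Poor reaggregation rescued by morpholino-resistant mRNA would justify calling it an adhesion phenotype.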